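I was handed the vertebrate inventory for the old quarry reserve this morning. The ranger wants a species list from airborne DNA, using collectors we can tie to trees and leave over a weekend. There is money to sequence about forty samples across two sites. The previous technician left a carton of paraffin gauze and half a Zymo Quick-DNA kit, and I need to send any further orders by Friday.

My instinct is to use the greasy gauze because dust clings to it, but that judges only capture, and I need DNA that survives extraction and amplifies. Plain cotton processed with DNeasy Blood & Tissue may give about twice as many taxa. Paraffin might hamper the chemistry, though that is unproven.

Could I buy cotton and finish the Zymo kit? That would probably leave me little better off than with paraffin. I'll order both replacements.

I'll put sixteen dry sterile 7.5 cm squares at each site on decontaminated steel rings, retrieve them after two days, and hold them at −20°C. Each goes whole into a one-hour lysis, with no beads, followed by two 50 µL elutions. I need mammal primers with a human blocker and general vertebrate primers, starting at 40 cycles and pooling triplicates.

I can't assume this transfers to a quarry, since it has had little testing. I'll watch wild taxa per collector and request more samples if the accumulation curves haven't flattened.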